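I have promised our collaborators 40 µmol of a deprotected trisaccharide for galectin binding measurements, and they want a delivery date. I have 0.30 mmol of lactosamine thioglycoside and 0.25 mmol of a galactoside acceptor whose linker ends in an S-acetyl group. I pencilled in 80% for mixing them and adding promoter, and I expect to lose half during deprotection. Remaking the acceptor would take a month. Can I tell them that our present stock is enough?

It probably is, provided you change the coupling, but run a pilot before naming a date. Your 80% assumes that the linker's thioester sits idle. With both partners present, either NIS/TfOH or p-TolSCl/AgOTf may give next to no trisaccharide, most likely because the promoter also attacks that sulfur. Another month's acceptor would not fix this. Letting the donor consume the promoter beforehand can make about 70% attainable.

Budget at 50% for now, since there is little evidence on how well this transfers between substrates. You need 80 µmol before deprotection, so you need 80 / 0.50 = 160 µmol of acceptor and 160 / 0.9 = 178 µmol of donor. That leaves room for this test.

1. Give 40 µmol of donor half an hour with activated 4 Å sieves in 0.4 mL of dry dichloromethane, and cool to −78 °C. Keep the acceptor elsewhere.
2. Inject 120 µmol of AgOTf in 1:1 ether/dichloromethane directly into the solution, and stir for five minutes.
3. Measure in 40 µmol of p-TolSCl by microsyringe. It should lose its color within seconds. Any excess puts your linker back at risk.
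4. Look for complete donor consumption by TLC, usually inside ten minutes. Persistent color or donor means you should stop and examine reagent quality.
5. With activation confirmed, add 36 µmol of acceptor in dichloromethane slowly along the chilled glass.
6. Raise the temperature to −20 °C over an hour. Once no acceptor remains, add diisopropylethylamine, filter through Celite, and purify.

Count only material with the right mass and intact S-acetyl resonances, near 2.3 ppm in proton NMR and 195 ppm in carbon NMR. Your remaining 214 µmol of acceptor must give 80 µmol, so you can commit if the pilot is comfortably above 38%. Should the activated donor decompose before coupling, allow time for an imidate donor or for introducing sulfur later.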